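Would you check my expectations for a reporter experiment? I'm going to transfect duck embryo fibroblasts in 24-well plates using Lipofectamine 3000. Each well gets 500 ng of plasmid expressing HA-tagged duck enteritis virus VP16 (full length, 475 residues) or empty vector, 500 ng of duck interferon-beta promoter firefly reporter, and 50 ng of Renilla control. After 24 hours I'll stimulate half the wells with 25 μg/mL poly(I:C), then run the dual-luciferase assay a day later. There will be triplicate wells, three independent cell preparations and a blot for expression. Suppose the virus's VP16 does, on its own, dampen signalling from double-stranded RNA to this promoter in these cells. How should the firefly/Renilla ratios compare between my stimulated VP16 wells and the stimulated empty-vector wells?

The stimulated VP16 wells should give lower firefly/Renilla ratios than the stimulated empty-vector wells. Poly(I:C) should raise the empty-vector ratio well above its unstimulated baseline, and VP16 should blunt that rise, though I can't put a percentage on it in advance.

The timing works, because 24 hours is enough for VP16 to accumulate before stimulation, and expression should persist through the following day. Only some of the primary fibroblasts will be transfected, but plasmids delivered together mostly enter the same cells. The cells making luciferase will therefore largely be the ones making VP16, and untransfected neighbours won't dilute the signal. Both groups get 1,050 ng of DNA, so any response to the DNA or lipid is shared.

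The thing I'd pause over is that VP16 is a transcriptional activator. Could it move the Renilla denominator enough to change the comparison? Alphaherpesvirus VP16 proteins are recruited mainly to particular elements in immediate-early promoters, so I wouldn't assume a large effect on a routine control reporter. If it did raise Renilla, the ratio would fall further, exaggerating the inhibition without reversing it. To hide real inhibition, VP16 would have to lower Renilla selectively by about as much as it lowers firefly, and nothing here points that way. A general drop in cell number or expression would affect both reporters and largely cancel. You'll also have the raw Renilla counts and unstimulated wells, where a large shift would be obvious.

So your expectation is sound. Average the triplicates within each preparation and compare across the three preparations. With the blot confirming expression, you should see a lower stimulated ratio and weaker poly(I:C) induction with VP16, probably still above the unstimulated baseline.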